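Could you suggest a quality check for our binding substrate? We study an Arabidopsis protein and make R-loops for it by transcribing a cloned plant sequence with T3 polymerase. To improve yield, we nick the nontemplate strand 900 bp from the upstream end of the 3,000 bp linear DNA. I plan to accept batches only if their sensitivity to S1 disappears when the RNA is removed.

That rule could reject good batches. Your nick lets the displaced strand peel off and pair with itself. RNase H then exposes the template strand, and S1 cleavage can increase.

1. Run a DNA folding prediction on the displaced sequence, and verify that nicking is nearly complete.
2. Titrate S1 until nicked, untranscribed DNA is barely cut.
3. Treat nicked and unnicked DNA, with and without transcription, with buffer, each enzyme alone, and both. Add the two simultaneously, because gaps may close during a delay.
4. On a native gel, look for a sharp 900 bp fragment ending at the nick. Hybrids of 100–200 nucleotides also predict a downstream smear at 3,000 − 900 − hybrid length, or 1,900–2,000 bp. Both should be prominent only in the nicked, transcribed double digest, alongside plenty of full-length DNA.
5. Judge RNA removal separately, by loss of the S9.6 antibody supershift.

This pattern rests on one GC-skewed region, and a weakly folding plant sequence may just reanneal. Try a pilot batch before making it an acceptance criterion.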